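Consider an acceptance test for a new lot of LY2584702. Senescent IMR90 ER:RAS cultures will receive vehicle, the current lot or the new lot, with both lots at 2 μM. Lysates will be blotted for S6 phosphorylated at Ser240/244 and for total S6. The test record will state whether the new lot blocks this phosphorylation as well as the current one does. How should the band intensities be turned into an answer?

Divide each background-subtracted phospho-S6 signal by total S6 from the same sample. Within the detector's linear range, the first signal is proportional to the amount of S6 loaded times its phosphorylated fraction. The second is proportional to the amount loaded alone. Their ratio, R, therefore cancels loading.

Antibody and exposure factors remain, but these are shared across one blot and cancel on division by the vehicle ratio:

fractional suppression = 1 − R(drug)/R(vehicle).

Calculate this for each lot in independent cultures, keeping treatment and harvest times equal.

This quantity would mislead if used to forecast IL1A or IL1B expression, since the compound lowers those transcripts only slightly in these cells despite suppressing phospho-S6. Such a claim would require direct cytokine measurements beside S6K1/2 knockdown. The acceptance record, however, concerns the phosphorylation itself, which is exactly what the bands measure.

Use the blot as planned, and accept the new lot if it matches the current lot's suppression within a tolerance set beforehand.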